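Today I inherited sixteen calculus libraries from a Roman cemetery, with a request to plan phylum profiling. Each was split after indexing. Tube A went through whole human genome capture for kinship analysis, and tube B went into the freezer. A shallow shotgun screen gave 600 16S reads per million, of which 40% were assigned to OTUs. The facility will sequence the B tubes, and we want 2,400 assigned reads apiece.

Can I scale directly from the screen? I would hesitate if the bacterial reads were coming from libraries enriched for the human genome. In captured calculus, the share of 16S reads that reach an OTU can fall by about half while the 16S proportion looks normal, and I would then order roughly double.

Here, though, we are sequencing the B tubes, which were set aside before enrichment and never met the baits. They are ordinary shotgun libraries, just like the material that was screened. What happened to the A tubes has no bearing on their yield, so the measured rate applies.

Each million reads should supply 600 × 0.4 = 240 assigned reads. Reaching 2,400 therefore takes 10 million reads per library, or 160 million for all sixteen. I'll request that with our normal allowance for uneven pooling, after the routine check of library complexity. When the data arrive, I'll use the same pipeline as the screen, rarefy on assigned counts, and report the phylum proportions.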